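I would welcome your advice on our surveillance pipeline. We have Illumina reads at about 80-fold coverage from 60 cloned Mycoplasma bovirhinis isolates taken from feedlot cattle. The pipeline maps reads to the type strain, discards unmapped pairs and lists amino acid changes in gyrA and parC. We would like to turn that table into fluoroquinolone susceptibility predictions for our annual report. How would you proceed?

Reads from this species often include parC′, a homolog too divergent to map reliably to type-strain parC. Your pipeline could discard the only Ser80 substitution and report wild type at full coverage.

Assemble all reads de novo, search with ParC using tblastn and genetic code 4, and genotype gyrA, parC and parC′ separately. Flag low susceptibility wherever altered GyrA Ser83 accompanies altered Ser80 in either homolog, using Escherichia coli numbering. Reserve higher-susceptibility calls for isolates with every homolog unchanged. The evidence is a Japanese association, so validate against local minimum inhibitory concentrations.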